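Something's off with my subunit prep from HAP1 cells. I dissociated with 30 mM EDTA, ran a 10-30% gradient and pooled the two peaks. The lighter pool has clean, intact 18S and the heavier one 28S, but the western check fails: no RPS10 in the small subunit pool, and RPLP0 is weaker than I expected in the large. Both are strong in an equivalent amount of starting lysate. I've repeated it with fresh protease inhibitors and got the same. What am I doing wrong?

Most likely the EDTA is stripping those proteins. Removing magnesium loosens rRNA folding, and 30 mM EDTA can release essentially all the RPS10 and part of the RPLP0 from human subunits. Protease inhibitors won't prevent that. The intact 18S and 28S show that your pools are correctly identified.

Reprobe for proteins likely to be more firmly held, such as RPS6 and RPL4, and blot the top fractions beside input if you kept them.

- If those markers are strong and full-length RPS10 and RPLP0 are in the light fractions, it's stripping. If you only need to identify the pools, use the rRNA or markers that follow it in your buffer.
- If everything is weak, suspect dilution or precipitation losses. TCA precipitate with deoxycholate carrier and load by rRNA equivalents.

If you need complete subunits, omit EDTA and cycloheximide. Treat with 1 mM puromycin in 500 mM KCl and 2 mM MgCl2 for 15 minutes on ice, then 10 minutes at 37 °C, and run the gradient in the same salts. Check the new pools for RPS10 and RPLP0.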